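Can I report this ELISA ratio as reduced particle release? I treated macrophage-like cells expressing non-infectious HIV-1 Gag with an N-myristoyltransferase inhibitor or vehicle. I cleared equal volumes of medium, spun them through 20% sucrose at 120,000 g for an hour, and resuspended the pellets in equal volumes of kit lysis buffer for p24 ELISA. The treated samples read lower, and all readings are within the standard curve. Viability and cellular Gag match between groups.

A p24 ELISA counts whatever antigen reaches the well, whether soluble or particle-associated. That matters when whole supernatant is assayed after myristoylation is blocked, because unassembled Gag can apparently leave cells and raise the signal even as particles disappear. You assayed material that had passed through a sucrose cushion, so the soluble antigen was already left behind. Your usual reading is therefore right. Divide treated pellet p24 by vehicle pellet p24 and report the decrease as reduced particle release. Matching viability and cellular Gag support that interpretation.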